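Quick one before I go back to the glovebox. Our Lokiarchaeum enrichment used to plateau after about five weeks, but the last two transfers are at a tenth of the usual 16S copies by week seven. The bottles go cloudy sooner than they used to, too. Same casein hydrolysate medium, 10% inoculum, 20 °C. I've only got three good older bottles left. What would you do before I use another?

Earlier clouding suggests bacteria are outgrowing your Loki. Keep the three bottles in reserve, and first compare small anoxic samples from good and failing cultures by microscopy, bacterial and Loki qPCR, and 16S sequencing.

- If fermenters have taken over, try a quarter of the casein hydrolysate, with and without fresh ampicillin, kanamycin and streptomycin (50 µg/ml each).
- If sulfate reducers or methanogens have dropped, add them back, since Loki needs hydrogen removed.
- If the community looks unchanged, check pH, reductant and new reagent lots. Incubate uninoculated medium to catch contamination.

Then split part of one good bottle into small cultures at 20 to 30% inoculum, including your usual medium as a control. Transfer while Loki copies are still rising, and keep the slow bottles, which may catch up.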